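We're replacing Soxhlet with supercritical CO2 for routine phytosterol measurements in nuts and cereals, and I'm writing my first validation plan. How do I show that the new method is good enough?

Show that it meets limits you set beforehand and agrees with Soxhlet on real samples. Reasonable starting targets are 90–110% recovery, repeatability within 5% RSD and between-day precision within 10%. The free Eurachem guide, The Fitness for Purpose of Analytical Methods, is a good template.

First fix the grind, moisture and extraction settings, then re-extract some spent samples under stronger conditions, such as with added ethanol, to confirm that little sterol remains. Weak conditions can plateau below full recovery, so repeating them may miss what is left. This varies with material and settings, so check timed fractions to see whether running longer would help.

Run about 20 samples, from oily nuts to lean cereals, in duplicate by both methods, with identical saponification and chromatography. Plot the paired differences for nuts and cereals separately, and require the 95% confidence interval of each mean difference to lie within, say, ±10%. Correlation or a nonsignificant t-test doesn't establish agreement.

For precision, run one nut and one cereal in triplicate on five days. Check recovery with spikes at three levels and, ideally, a reference material, since spikes extract more easily than native sterols. Also cover linearity, peak separation, quantification limit, carryover, small changes in settings and measurement uncertainty.

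Define which sterols you are reporting before starting. Neat CO2 recovers free and esterified sterols but largely misses the glycosides, which matter in cereals. For true totals, you need acid and alkaline hydrolysis of the sample itself.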